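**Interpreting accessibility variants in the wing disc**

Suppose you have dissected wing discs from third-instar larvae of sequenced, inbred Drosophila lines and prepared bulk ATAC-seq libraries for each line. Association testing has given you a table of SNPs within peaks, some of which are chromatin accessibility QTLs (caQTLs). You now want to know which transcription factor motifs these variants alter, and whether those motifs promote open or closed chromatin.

The disc contains pouch, hinge, notum and muscle precursor cells. A single test over all peaks dilutes any factor confined to one population, so also test the populations individually.

1. Obtain single-cell ATAC data from third-instar wing discs of any strain.
2. Group co-accessible regions by topic modeling. Threshold the region probabilities, drop batch topics, and keep broadly open regions as separate sets.
3. Select the caQTLs and the tested, non-associated SNPs inside each set. Both must be restricted, or motifs merely common in that population will look genetically important.
4. Compute delta as the more accessible allele's motif score minus the other allele's. Start by calling absolute differences above 2 altered, then vary the cutoff.
5. Compare altered fractions with Fisher's exact test, correcting across all motif and set pairs.
6. Sum delta over each set's caQTLs. Positive sums suggest opening, and negative sums suggest closing.

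Filter lightly, since a real hit may involve only a few dozen caQTLs. The advantage over a covariate-matched pooled test is unmeasured, so run one alongside.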